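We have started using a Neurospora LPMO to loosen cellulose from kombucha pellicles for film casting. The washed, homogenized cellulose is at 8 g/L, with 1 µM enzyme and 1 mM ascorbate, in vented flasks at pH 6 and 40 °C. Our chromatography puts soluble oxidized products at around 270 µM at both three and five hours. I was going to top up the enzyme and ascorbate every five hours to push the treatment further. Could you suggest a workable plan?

Before adopting that schedule, find out whether enzyme by itself gets the reaction going again. LPMOs can lose activity, probably by oxidizing themselves, while there is still enough reductant and cellulose to continue. In that state, another full dose of ascorbate can make fresh enzyme less productive. Excess hydrogen peroxide is the suspected cause.

Your two readings already confirm a plateau. Next, compare product with starting ascorbate: 270 over 1,000 is 0.27. A cleavage consumes about one ascorbate, so a figure approaching one would suggest that it was gone. Yours leaves the question open, because side reactions also consume it and your assay misses oxidized sites on the fibrils. That hidden share may be large, so measure it in a fully digested sample if you can.

Then take a stalled flask, keep it well mixed, and make five equal aliquots:

- The first receives nothing.
- The second receives 1 µM fresh copper-loaded LPMO, with excess copper removed.
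- The third receives 1 mM ascorbate.
- The fourth receives both of those additions.
- The fifth receives 8 g/L cellulose and 1 mM ascorbate.

Shake them under your usual conditions for about 20 hours. Filter, digest the soluble material with an endoglucanase, and quantify the oxidized dimers and trimers with standards suited to your enzyme's products. Correct for the volumes added and subtract the first aliquot's value.

If the second aliquot gains product while the third and fifth stay flat, inactive enzyme caused the stall. Your key comparison is then the fourth against the second. Unless the fourth is higher, top up with enzyme only.

Support for this behavior comes from very few enzymes, all bacterial, on microcrystalline cellulose, so let your aliquots decide for this fungal one. Stray copper in the pellicles could also change the outcome. Run the check again before each further round, because at some point the ascorbate really will need replacing.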